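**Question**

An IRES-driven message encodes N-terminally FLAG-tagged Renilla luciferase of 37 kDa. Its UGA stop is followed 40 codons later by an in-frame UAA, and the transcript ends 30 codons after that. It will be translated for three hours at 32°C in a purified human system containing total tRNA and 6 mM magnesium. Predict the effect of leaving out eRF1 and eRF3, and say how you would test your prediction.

**Model answer**

One mechanism is removed, but the end product might be reached by others. Where a second mechanism maintains an outcome, measuring that outcome understates the first. A lamin that assembles poorly into the nuclear meshwork can still line the nucleus, for instance, because its lipid anchor holds it there.

Here the reaction runs for hours, and a ribosome reaching UGA is surrounded by tRNAs with no release factor to compete against. A mismatched one probably gets accepted eventually, and the extended enzyme may function. Predicting a severalfold loss of light could therefore badly overestimate the effect, and a bright reaction could be misread as independence from the factors.

I would expect that activity may stay close to the complete reaction's, with dependence showing in product size. At 0.11 kDa per codon, extension to UAA gives about 41 kDa, and extension to the transcript's end about 45 kDa. Some 37 kDa protein may remain. Since laboratories obtain mixed results, I would measure light and run an anti-FLAG blot on the same reactions. Upper bands that withstand RNase A would support extension, while bands that collapse would indicate attached tRNA.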